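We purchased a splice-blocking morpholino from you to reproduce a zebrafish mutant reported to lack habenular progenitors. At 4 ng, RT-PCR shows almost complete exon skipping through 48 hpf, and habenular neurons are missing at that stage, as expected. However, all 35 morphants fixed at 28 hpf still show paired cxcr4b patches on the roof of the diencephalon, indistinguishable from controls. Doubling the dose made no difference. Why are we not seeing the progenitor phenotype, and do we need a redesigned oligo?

You probably don't need a redesign, given the efficient skipping and expected neuronal loss. At 28 hpf, those cxcr4b patches are mainly pineal projection neurons, which can persist without habenular progenitors. Even controls have at most a few positive habenular cells then, on the left.

Return to 4 ng and stain morphants and controls at 36 hpf, when habenular cxcr4b is normally robust, for dbx1b (habenular progenitors), cxcr4b and otx5 (pineal complex). Match by developmental stage, since morphants can lag, and include the marker and stage used for the mutant if different. Loss of habenular cxcr4b and dbx1b, scored separately from the pineal, would support a successful phenocopy. Confirm with brn3a at 48 hpf if you haven't already.

If habenular expression persists, sequence the skipped product, since an in-frame deletion may retain activity. Spliced maternal RNA also escapes this oligo, which matters if the published mutant was maternal-zygotic. In either case, try a translation blocker, ideally alongside the mutant itself.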